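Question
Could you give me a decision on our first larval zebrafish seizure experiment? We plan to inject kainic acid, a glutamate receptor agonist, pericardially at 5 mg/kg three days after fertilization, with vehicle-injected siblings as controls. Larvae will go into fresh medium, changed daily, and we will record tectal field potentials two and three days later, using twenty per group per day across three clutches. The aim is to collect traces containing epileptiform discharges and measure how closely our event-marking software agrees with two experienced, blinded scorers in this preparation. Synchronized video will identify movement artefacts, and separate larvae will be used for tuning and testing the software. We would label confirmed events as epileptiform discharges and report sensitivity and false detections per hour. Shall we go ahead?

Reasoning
Your plan depends most on larvae still producing discharges two and three days after a single injection. If kainate caused only an acute episode and then cleared into the changed medium, you could record quiet brains and have nothing on which to estimate sensitivity.

How likely is that? Pericardial injection bypasses the poor uptake that can limit bath exposure, and the blood-brain barrier is still immature at three days, so the drug should reach the brain. Kainate is also known to cause excitotoxic injury followed by spontaneous seizures, which need no continuing exposure. That comes from my general knowledge of the drug, and your details alone cannot establish the timing. Still, either persistent network change or lingering drug would supply events, and both would have to be absent for the traces to be empty. I find usable discharges the more likely outcome, and two recording days across three clutches give you a fair chance of catching them.

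Not knowing which mechanism produced the events would matter if you were claiming chronic epilepsy. You are only calling them epileptiform discharges and asking whether software marks what people mark, which holds under either explanation.

Could the software and scorers agree on something that is really a twitch? Synchronized video addresses that, while vehicle siblings show what injection and electrode placement produce by themselves. Could performance be inflated by fitting to the same animals? You have separated tuning and testing larvae, and the scorers are blinded. Some larvae may be swollen or have few events, but quiet traces still contribute to false detections per hour, and you do not need every animal to respond. The results may not transfer to other seizure models, but you have limited the aim to this preparation.

None of these objections undermines the measurement you intend to report. I am reasonably confident that you will collect enough events, and more confident that the comparison will be interpretable. Yes, go ahead as planned.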